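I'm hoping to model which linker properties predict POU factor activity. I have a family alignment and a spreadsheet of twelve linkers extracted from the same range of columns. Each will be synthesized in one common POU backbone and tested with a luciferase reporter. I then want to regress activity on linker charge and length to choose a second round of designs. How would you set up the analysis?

Spreadsheets like yours arise when software aligns conserved domains and someone slices out the intervening columns. However, the basic cluster opening the homeodomain varies in length, so that slice can capture an arginine from the longer clusters. This alters both your predictors and may independently reduce activity, producing a misleading relationship with linker charge.

Rebuild the table before synthesis. Set each linker's start just after the upstream domain's last structurally equivalent position. Identify the full arginine and lysine run in every parent, then align those runs by both edges, gapping the shorter ones internally. Each linker ends where its own run begins. Attach it to the backbone's complete run, whatever length results, and verify at both seams that only linker was exchanged. Now recalculate charge and length.

For uncertain residues, order paired constructs that keep or drop them, and assay these alongside the unmodified backbone at comparable expression. Fit the regression under both assignments, and base round two on trends that survive. Such boundary effects are documented for only one paralog pair, so let your paired constructs establish their size.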